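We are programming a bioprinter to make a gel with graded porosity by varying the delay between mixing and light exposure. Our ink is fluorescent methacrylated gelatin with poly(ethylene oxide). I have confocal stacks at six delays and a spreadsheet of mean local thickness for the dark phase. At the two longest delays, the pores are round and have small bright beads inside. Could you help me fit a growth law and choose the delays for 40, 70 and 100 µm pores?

Remeasure before fitting, because your last two points are probably too low. The beads are likely to be ink matrix caught inside growing pores. Local thickness stops at them as it would at a wall, and a centred bead can cut the inscribed diameter by about half. The fitted curve would be too flat, so you would wait too long and print oversized pores.

1. At every delay, find bright components that are completely enclosed by pore in 3D. Inspect those cut by the image boundary, and avoid 2D filling, which deletes struts.
2. Assign the enclosed components to the pore phase in a working copy, then recalculate calibrated mean local thickness.
3. Compare with manual wall-to-wall widths at early and late delays, since the correction itself is not well validated. Use flagged manual values if beads cannot be isolated.
4. Confirm that your largest pores fit within the stacks, and image deeper if necessary.
5. Plot log diameter against log delay. Where it is straight, fit D = A·tⁿ and set each delay to t = (D/A)^(1/n), staying within your measured range.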